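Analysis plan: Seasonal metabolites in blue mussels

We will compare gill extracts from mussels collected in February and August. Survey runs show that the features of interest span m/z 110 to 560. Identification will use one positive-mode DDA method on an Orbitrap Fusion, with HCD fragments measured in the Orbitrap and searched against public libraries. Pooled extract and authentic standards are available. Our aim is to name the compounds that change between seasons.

MS2 scans will provisionally begin at m/z 85. We will avoid the start of 50 customary on a Q Exactive because the Fusion can under-detect fragments beyond about five times the first mass. That would compromise identifications above roughly m/z 250, whereas 85 extends useful coverage to around 425.

Because this behavior is thinly documented and varies between laboratories, we will verify it first. Proline, glutathione and ADP will each be acquired from 50, 70, 85 and 100 at constant collision energy and ion filling settings. We will adopt the lowest start that preserves the absolute intensities of the required heavy fragments and residual precursors. Any essential fragment well above 425 will prompt a test at one fifth of its m/z.

Proline's fragment at 70 and other small ions will come from an additional, validated injection starting at 50, restricted to precursors below 250.

Collision energy will be optimized afterward. Final spectra will be compared with references over their common range, with heavier metabolites reviewed as a separate group.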